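A system that has been disabled on paper often keeps enough function to matter.

Consider E. coli given genes to import benzoate and couple it to coenzyme A. Even with no inducer or added benzoate, correct clones can be unobtainable. A trickle of expression, fed by traces in rich medium, probably drains the essential coenzyme.

Likewise, the signalling protein GDF15 can be made "uncleavable" by altering its processing site. This restricts cleavage in some cell lines, but Caco-2 cultures still yield a product of mature size, perhaps through a backup site. In neither case does the intended block guarantee silence.

**Exercise**

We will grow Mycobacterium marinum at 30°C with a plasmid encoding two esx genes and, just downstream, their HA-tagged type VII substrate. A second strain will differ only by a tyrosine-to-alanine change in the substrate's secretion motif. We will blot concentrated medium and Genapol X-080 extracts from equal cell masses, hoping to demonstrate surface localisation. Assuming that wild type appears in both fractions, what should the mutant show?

**Solution**

One small change is expected to silence two readouts, although whatever function survives may suffice for one of them. The substitution matches the withheld inducer and the altered processing site. The extract band matches the lingering toxicity and cleavage.

Analogy cannot tell us which readout survives. Limited experience with this system suggests an empty medium lane and a roughly wild-type extract band, for unresolved reasons. We could then wrongly declare all extractable protein to be background.

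Loss of release therefore doesn't qualify a motif mutant as an extraction control. Build a plasmid without the esx pair, keeping the promoter, ribosome-binding site and tagged substrate unchanged. This should empty both lanes. Confirm that whole cells still contain readily detectable substrate, without requiring it to accumulate above normal.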